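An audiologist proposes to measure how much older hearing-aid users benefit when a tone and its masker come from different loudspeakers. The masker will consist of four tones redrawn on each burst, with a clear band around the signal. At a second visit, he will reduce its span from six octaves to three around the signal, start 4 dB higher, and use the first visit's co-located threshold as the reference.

Correcting for density and keeping the old reference is customary, but may badly underestimate the masking. In young, normal-hearing adults hearing four 45-dB SPL tones in free field, this narrowing raises thresholds by about 20 dB on average, rather than 4. For aided older listeners, that is a reason to check. He should first interleave quiet, broad, narrow and density-matched broad conditions in a few participants with co-located sources, accounting for matching's extra level. Meanwhile, he should reserve 20 dB of headroom within comfortable limits and measure release against each range's own baseline.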